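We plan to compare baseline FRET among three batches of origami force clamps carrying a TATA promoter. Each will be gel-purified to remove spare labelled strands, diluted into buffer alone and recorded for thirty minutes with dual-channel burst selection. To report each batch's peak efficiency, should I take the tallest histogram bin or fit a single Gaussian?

Leftover labelled strands would be most people's first worry, but your gel step removes them. A subtler question with any reporter on a scaffold is whether a simple model misses signal that emerges only when the scaffold meets another ingredient. These clamps do acquire unexplained density at E = 0.4–0.5 when TATA-binding protein is present, and ignoring it can pull fitted peaks out of place. It requires protein as well as origami, however, and your clamps will be in buffer alone. That is exactly the condition in which one Gaussian describes the histogram.

Go with the single Gaussian, which uses the whole peak, whereas the tallest bin shifts with noise and bin width. Apply the same correction factors and burst thresholds to all three batches, let the centre, width and area float, and report each centre with its uncertainty.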